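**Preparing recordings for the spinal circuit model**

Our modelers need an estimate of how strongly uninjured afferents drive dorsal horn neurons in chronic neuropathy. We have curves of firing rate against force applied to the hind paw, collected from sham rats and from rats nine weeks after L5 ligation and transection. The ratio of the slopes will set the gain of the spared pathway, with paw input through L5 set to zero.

A gain taken straight from these slopes could credit spared fibers with input that arrived through L5, and every simulation would inherit the error. In rats, L5 can regrow around its ligature, carry impulses from the sciatic nerve by two weeks and supply the paw by three to four.

1. **Check the timing.** Divide the lesion-to-paw distance by the upper growth rate of 4 mm/day. A 108 mm path gives 27 days, and tracers may show connection sooner, so treat the nine-week curves as potentially mixed.
2. **Inspect matched animals.** Use the same surgeon and technique, because regrowth may depend on the operation. Search beneath the ligature with a dissecting microscope, since the new nerve is translucent before it whitens and can pass an intact knot.
3. **Collect curves before and after interrupting L5.** This step matters most. Record once, free the stump, cut it and every new strand at the original lesion, and promptly record again. Only the second curve isolates spared input.
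4. **Confirm the interruption.** Stimulate the sciatic nerve while sampling most of the L5 dorsal root as centrally cut filaments 30–50 µm thick. Any evoked response means isolation failed. Do this last because it is destructive.
5. **Test the zero assigned to L5.** In separate rats without re-cutting, repeat the filament recordings and probe the skin too. Do not use the fraction of responsive filaments as a model weight, because one axon makes a whole bundle positive. For anatomical confirmation, inject DiI into the paw just after transection and examine the L5 ganglion at nine weeks.
6. **Fit both curves.** Re-cutting removes most spontaneous L5 discharge and could itself change spinal gain, so subtraction will not give a clean L5 weight. Run the model with both estimates and report which predictions differ.

If new recordings are impossible, label the parameter as the gain of total paw input.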